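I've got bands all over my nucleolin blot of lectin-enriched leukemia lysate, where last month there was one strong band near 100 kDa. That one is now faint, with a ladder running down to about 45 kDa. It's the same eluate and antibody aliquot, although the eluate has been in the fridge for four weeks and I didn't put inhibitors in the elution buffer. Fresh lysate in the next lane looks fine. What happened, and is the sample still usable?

Your nucleolin has almost certainly been proteolysed in the fridge. Leukemia lysates are rich in proteases, some of which are glycoproteins that enrich on lectins, and nucleolin is notoriously easy to cleave. It has also been reported to cleave itself. Loss of the 100 kDa band alongside a descending ladder fits well, and the normal fresh lysate clears the antibody and transfer. Microbial growth in a sugar-containing eluate could have contributed, so discard it if it is cloudy.

I wouldn't use this sample for quantification, binding assays, glycan comparisons or proteomics, since other proteins have probably suffered too. At most, it gives a rough indication that nucleolin was present, which last month's blot already shows better. Adding inhibitors now won't restore it. If you froze some eluate or kept any boiled in sample buffer, run that, as an intact band would confirm storage damage and give you usable material.

Otherwise, repeat the enrichment from fresh cells or a frozen pellet, working cold and finishing in a day if possible. Put a protease inhibitor cocktail in the lysis, wash and elution buffers, and add 1 mM PMSF just before use. Choose an EDTA-free cocktail if your lectin needs metal ions, as ConA and lentil lectin do. Immediately heat a portion of the eluate in reducing sample buffer at 95 °C for five minutes, then snap-freeze the rest in single-use aliquots for storage at -80 °C.

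On the next blot, run input, flow-through and fresh eluate side by side. A single band in the eluate means you have solved it. If the input is intact but the new eluate already shows a ladder, cleavage is happening during enrichment, so shorten binding to an hour or two and add extra leupeptin and AEBSF. If you only need a blot, you can also elute straight into hot SDS sample buffer, with a beads-only lane to identify any shed lectin.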